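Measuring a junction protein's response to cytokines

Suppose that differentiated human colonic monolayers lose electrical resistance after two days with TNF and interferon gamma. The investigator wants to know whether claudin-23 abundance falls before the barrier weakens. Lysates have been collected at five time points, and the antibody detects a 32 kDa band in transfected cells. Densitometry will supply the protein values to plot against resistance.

Identify the endogenous band before measuring any change. Colonic claudin-23 can migrate near 130 kDa, probably as an SDS-stable oligomer, so a time course measured at the transfected control's position may track only background.

First, blot the same colonic line with a non-silencing control and two independent knockdowns, imaging whole lanes from 15 to 250 kDa. This check is needed because the high position has limited support. Then quantify the bands that both knockdowns reduce, regardless of mass. Normalize to total protein, divide by time-matched untreated values, and plot those ratios against resistance.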